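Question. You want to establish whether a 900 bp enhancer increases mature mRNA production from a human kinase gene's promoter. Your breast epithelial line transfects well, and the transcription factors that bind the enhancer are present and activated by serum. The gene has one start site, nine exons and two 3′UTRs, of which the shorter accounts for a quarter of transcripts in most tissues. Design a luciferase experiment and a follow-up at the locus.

Model answer. An unsuitable host cell is the commonest fear in enhancer assays, but this line has the necessary factors.

The less obvious issue is that output depends on both starting and finishing a product, and this gene appears to finish one of its products inefficiently. Any test system that makes finishing automatic will be blind to control exerted there.

A stock vector does exactly this through its SV40 polyadenylation site. An enhancer that raises mRNA output by improving cleavage at the weak proximal site, leaving transcription unchanged, would be scored as inactive.

Therefore build four constructs on the native promoter. A and B end in SV40, without and with the enhancer. C and D are the corresponding pair ending only in the proximal site. Use about 100 bp, including its upstream and downstream elements, since a whole UTR would introduce stability effects.

Transfect equimolar amounts and normalize. B/A estimates the transcriptional effect, D/C the net change, and (D/B)/(C/A) the processing effect. Better cleavage should also reduce read-through, with mRNA stability and start site unchanged. Finally, disrupt the enhancer at the locus and measure long-isoform and total mRNA, before and after serum stimulation.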